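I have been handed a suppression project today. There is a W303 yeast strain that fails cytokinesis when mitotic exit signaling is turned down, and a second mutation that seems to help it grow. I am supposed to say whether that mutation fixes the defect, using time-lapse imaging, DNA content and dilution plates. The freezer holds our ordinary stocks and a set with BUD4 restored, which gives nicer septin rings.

A quick verdict of "fully rescued" could join movies of cells that never separated to DNA profiles from another genotype. Restoring BUD4 can itself limit suppression, so using only restored stocks could mislead me too. I will make control, defect, suppressor and double strains with both restored BUD4 and the native truncation. Within each allele, I will confirm the defect, then separately score septin clearance, myosin constriction, return of the 1C peak and growth. Only then will I compare alleles, since some suppressors depend on this difference and others do not.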